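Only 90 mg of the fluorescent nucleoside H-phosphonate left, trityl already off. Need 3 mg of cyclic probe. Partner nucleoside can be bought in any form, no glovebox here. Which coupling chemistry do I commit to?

Commit to phosphoramidite coupling followed by H-phosphonate cyclization. Your material suits it, the purchased partner is the one used in excess, and septa with argon are sufficient. Assuming a molecular weight near 600, you have 150 micromoles and need about 3% overall, where 5 to 15% is realistic.

Buy the 5'-DMT cyanoethyl amidite with base protection your fluorophore can survive losing. Rehearse with a cheap H-phosphonate, expose a trace of yours to the acid, oxidants and deprotection reagents, then commit 40 mg.

1. Treat it with acid even though the trityl is off, since triethylammonium salts can dissolve poorly in acetonitrile and this may help where extra activator won't. Stir for ten minutes in 1.6 mL of 3% dichloroacetic acid in dichloromethane with ten equivalents of water. Add 18 equivalents of pyridine and, without washing, coevaporate three times from dry acetonitrile. Dry the amidite solution overnight over 3 Å sieves, since water is your main risk.

2. Confirm that the residue dissolves, then couple with two equivalents of amidite in about 0.7 mL of acetonitrile in total. Add no activator, as residual pyridinium dichloroacetate probably does that job. Check by LC-MS at 15 minutes, and add more amidite if starting material remains.

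3. Oxidize with three to five equivalents of tert-butyl hydroperoxide for 30 minutes, quench with bisulfite and concentrate.

4. Detritylate for ten minutes with 3% dichloroacetic acid in dichloromethane containing ten equivalents of water. Quench with pyridine and coevaporate from it.

5. Cyclize at 10 to 20 mM in dry pyridine with 3.5 equivalents of the chlorophosphate DMOCP for 15 minutes. Add 35 equivalents of water and 1.3 of iodine, then quench with thiosulfate after five minutes and extract.

6. Remove cyanoethyl with tert-butylamine, acyl groups with methylamine or ammonia, and any silyl groups with triethylamine trihydrofluoride, in plastic with HF precautions. Purify on C18 with triethylammonium acetate and acetonitrile.

If your salt already dissolves at 0.1 M in acetonitrile, coevaporating with two equivalents of pyridinium trifluoroacetate may replace the first acid treatment, but test a little first.

Keep everything shielded from light. If the linear dimer looks messy, purify it on a short reversed-phase column before closing the ring, and if the dye dislikes peroxide, use aqueous iodine for that oxidation too, checking on a trace that the H-phosphonate survives.

H-phosphonate coupling would activate your unprotected monomer and let it self-condense. Phosphotriester chemistry is worth the extra steps only if the dye tolerates neither oxidant, and it would mean remaking your building block.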